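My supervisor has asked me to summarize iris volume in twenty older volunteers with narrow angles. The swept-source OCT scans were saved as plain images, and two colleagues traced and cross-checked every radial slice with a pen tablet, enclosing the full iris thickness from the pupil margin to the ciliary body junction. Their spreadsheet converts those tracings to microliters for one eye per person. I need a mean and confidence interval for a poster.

Do these numbers need raising first? That would be a concern if the scanner had found the borders itself, since its outlines tend to clip the root and pupil margin and lose around 3 µL. But these borders were drawn with a pen and reach both ends of the iris. No automatic outline ever entered the calculation, so I have nothing to add back. I will use the spreadsheet values unchanged, calculate the mean and its 95% t interval with 19 degrees of freedom, and describe the tracing on the poster.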